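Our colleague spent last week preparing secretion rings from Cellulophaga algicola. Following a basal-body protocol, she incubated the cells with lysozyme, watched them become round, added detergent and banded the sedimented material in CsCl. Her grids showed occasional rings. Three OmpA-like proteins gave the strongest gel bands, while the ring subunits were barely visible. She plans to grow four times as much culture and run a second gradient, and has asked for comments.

Review: Change the digestion before scaling up. Rounded cells can still contain peptidoglycan fragments, which probably bundle those three proteins into particles that follow the rings through gradients. Lyse with detergent first, clarify, and pellet at 140,000 × g for 40 minutes. Resuspend in Tris-buffered 500 mM NaCl with 1% dodecyl maltoside, protease inhibitors, 5 mM EDTA and 0.5 mg/mL lysozyme. After 15 minutes at 37 °C, pellet again, leaving the freed proteins behind. The evidence for this is limited, so first run both orders on halves of one culture.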